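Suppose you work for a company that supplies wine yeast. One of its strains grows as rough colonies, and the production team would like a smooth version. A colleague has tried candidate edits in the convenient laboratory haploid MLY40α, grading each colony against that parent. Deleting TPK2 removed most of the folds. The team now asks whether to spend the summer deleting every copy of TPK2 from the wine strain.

Colony grades like these arise from the edit acting together with everything else in the genome. In MLY40α, that includes a nonsense change in RIM15, 1216G>T, absent from its supposed twin MLY41a. You would hardly notice it in the parent. Remove TPK2 or MGA1, however, and much of the structure goes, although either deletion does little when RIM15 works. So your colleague's perfectly matched control has made the target look too promising.

First sequence RIM15, and repeat the deletion in MLY41a once you know its copy is intact. Grow both knockouts and both parents together on yeast extract and peptone agar with 0.5% glucose, and grade them blind on day six. Include RIM15-repaired versions of the MATα parent and knockout. Why? MATα colonies in this lineage are a little less elaborate anyway, and repair lets you change RIM15 while holding mating type fixed.

Judge the target by its effect with functional RIM15. None of this establishes what the wine strain will do, so check its own RIM15 and pilot the edit before promising smooth colonies.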